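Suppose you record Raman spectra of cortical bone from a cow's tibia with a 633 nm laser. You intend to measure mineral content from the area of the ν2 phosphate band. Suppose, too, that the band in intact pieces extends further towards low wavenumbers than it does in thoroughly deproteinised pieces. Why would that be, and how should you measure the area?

**1. What produces the extra intensity?**
The organic matrix gives a shoulder near 393 cm⁻¹, covering about 380–410 cm⁻¹.

**2. How does it affect the measurement?**
Integrating it overstates the mineral, while anchoring a baseline on it can remove real phosphate signal.

**3. What should you do?**
Two remedies are recommended, though they have not been compared directly. With anchors outside the shoulder, you can integrate 410–460 cm⁻¹, which still includes underlying organic signal. Alternatively, fit 375–500 cm⁻¹ with four phosphate Gaussians and an organic one near 392 cm⁻¹, then total only the phosphate four.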